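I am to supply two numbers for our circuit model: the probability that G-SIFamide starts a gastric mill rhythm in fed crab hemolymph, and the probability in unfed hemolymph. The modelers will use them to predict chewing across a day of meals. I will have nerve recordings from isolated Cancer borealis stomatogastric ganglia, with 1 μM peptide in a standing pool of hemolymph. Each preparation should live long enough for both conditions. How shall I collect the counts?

I can get only one count per ganglion. After that incubation, the peptide will seldom start the rhythm again despite washing, so second trials would hand the model a falsely low probability. Seeing the pyloric rhythm accelerate would prove nothing, since that response survives.

I will call a trial positive when long inferior cardiac bursts come with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric firing. So I will order more crabs, randomize each ganglion to one feeding state, and calculate each probability as responders divided by ganglia tested.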